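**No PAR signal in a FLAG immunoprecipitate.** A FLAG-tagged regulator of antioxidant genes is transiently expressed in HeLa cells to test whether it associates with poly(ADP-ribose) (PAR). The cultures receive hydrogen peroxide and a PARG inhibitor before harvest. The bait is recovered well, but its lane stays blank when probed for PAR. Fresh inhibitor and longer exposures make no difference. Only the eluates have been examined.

**Possible cause:** Surplus bait may be preventing PAR from forming. CHD6 overexpression has this effect, which inhibiting degradation cannot overcome. Other baits need testing individually.

**Check first:** Treat bait and tag-only cultures for one hour with 5 µM PARG inhibitor, plus or minus 1 mM peroxide, and compare PAR in whole lysates.

**Remedy:** If the bait largely abolishes induction, provide the polymer yourself. Rotate 2 mg of untreated cell extract with 5 µL of biotin-PAR-coated streptavidin beads for two hours at 4°C, wash, and blot for FLAG. Run biotin-only beads, a tag-only extract and a known PAR binder alongside.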